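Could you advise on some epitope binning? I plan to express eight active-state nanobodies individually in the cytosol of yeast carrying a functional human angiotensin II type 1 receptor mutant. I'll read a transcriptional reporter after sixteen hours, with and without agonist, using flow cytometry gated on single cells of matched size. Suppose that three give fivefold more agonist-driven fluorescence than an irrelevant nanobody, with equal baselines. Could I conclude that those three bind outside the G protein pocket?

Most people would first ask whether the brighter cultures simply contain more or larger cells, but your size-matched, single-cell measurement deals with that.

My concern is that you are inferring where something binds from the total activity of a target whose abundance is free to change. A binder that accompanies a protein from synthesis onward can steady it and increase the amount delivered. Enough additional copies will hide the fact that each is partly obstructed.

In your cells, fluorescence reflects surface receptor number multiplied by signaling per receptor, and only the second term speaks to competition. You could therefore put true pocket binders, perhaps your strongest, into the wrong bin.

So no, the conclusion would not follow. Nanobodies that occupy this receptor's pocket can increase agonist-driven output in yeast from twofold to beyond tenfold, with baseline unchanged. They probably chaperone enough receptor to the surface to outweigh their competition with G protein, although the support is correlational. Against other receptors, active-state binders can inhibit.

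Record your three as enhancers of unassigned epitope. Measure surface receptor with each, for example by placing a small luciferase fragment on its extracellular end and anchoring the complementary fragment in the periplasm. If they chaperone, surface gains should track signaling gains, while the irrelevant nanobody should do nothing. Assign the bins separately, by competition with a known pocket binder on purified, agonist-bound receptor.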